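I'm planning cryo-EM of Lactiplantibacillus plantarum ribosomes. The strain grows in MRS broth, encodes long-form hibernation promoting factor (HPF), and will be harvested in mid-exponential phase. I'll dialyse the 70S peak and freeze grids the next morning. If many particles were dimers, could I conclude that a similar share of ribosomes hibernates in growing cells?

You would be inferring the state at harvest from material held for hours, and samples can keep changing after collection. Neutrophils in refrigerated cattle blood, for instance, begin dying within hours, so a late count reports deaths that never happened in the cow.

Your grids might likewise show pairs that never existed in the cell, exaggerating hibernation. Dialysed 70S fractions from growing Lactococcus lactis can be rich in genuine dimers, probably because monomers carrying dimeric HPF join others after the gradient. I'd suspect that in your species too.

Put some dialysed material back on a gradient and immunoblot it for HPF. A fresh 100S peak would show dimers in solution despite your having collected 70S. Whatever it shows, report your dimer count as describing the grid, without converting it to a cellular proportion.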